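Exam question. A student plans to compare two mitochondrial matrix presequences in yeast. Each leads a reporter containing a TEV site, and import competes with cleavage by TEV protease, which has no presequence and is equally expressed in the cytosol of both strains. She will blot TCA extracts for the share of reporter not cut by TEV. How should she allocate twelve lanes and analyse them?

Model answer. Replication helps only if escaping into a compartment ends cleavage. When bound proteins are imported together, the enzyme can follow its substrate and blur differences. That probably occurs in peroxisomes, where one must instead image the separated fluorophore and weight its brightness by compartment volume.

Such hitchhiking needs the complex to survive passage. Matrix proteins are threaded through the mitochondrial translocases as unfolded chains, leaving their partners behind, so imported reporter is out of the protease's reach.

She can therefore blot as planned. She should run five independent cultures per presequence, plus one protease-free control for each to identify the uncut bands. She should calculate uncut over total reporter within each lane, and compare the two means with a confidence interval, treating cultures as the replicates.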